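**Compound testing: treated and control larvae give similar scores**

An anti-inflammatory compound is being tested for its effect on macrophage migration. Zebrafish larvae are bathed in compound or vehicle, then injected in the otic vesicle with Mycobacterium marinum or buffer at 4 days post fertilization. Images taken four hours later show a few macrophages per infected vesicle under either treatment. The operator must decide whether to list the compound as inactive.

Calling it inactive could discard a working inhibitor. At four days, recruited macrophages tend to collect outside the vesicle, so interior scores can conceal a treatment effect.

Rescore the vesicle together with a surrounding band. Fix its outer edge beforehand, where macrophage density in infected vehicle controls falls to that in buffer-injected ones. Keep both counts, add them, and subtract each treatment's buffer mean from its infected mean. The size of the undercount is unknown, so confirm the result with narrower and wider bands. Alternatively, inject at three days, when interior scoring works.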